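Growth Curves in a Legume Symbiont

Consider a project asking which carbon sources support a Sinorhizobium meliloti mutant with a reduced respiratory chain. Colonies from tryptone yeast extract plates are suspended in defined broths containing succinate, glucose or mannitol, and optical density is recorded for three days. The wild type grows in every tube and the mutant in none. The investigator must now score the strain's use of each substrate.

Such readings arise from two events: cells must adjust to the transfer, then multiply. Failure at either leaves a clear tube, so negative scores are premature. Solidify each defined broth with 1.5% agar, keeping its supplements, and restreak both strains once. Inoculate each broth at equal density from its matching agar and from the rich plates. Growth only from matching agar implicates the previous medium, whereas failure from both suggests a real defect. This rescue is known from one Bordetella oxidase mutant and needs testing in rhizobia.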